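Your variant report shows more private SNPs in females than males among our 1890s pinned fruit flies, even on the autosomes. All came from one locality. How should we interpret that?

I would treat it as technical until shown otherwise, since males and females from one population should carry essentially the same autosomal variation.

My first suspect is poorer DNA in the females, creating false private SNPs. Although larger, pinned females can give weaker libraries than males, possibly because they decay longer before drying. This does not hold everywhere, so compare insert length and autosomal breadth of coverage between the sexes, and check whether they were stored or processed separately. An excess of C to T and G to A changes near read ends points to damage. Check with mapDamage, then trim the ends or count only transversions. If damage is present, exclude singletons from analyses sensitive to rare alleles.

Next is coverage. Low depth lets errors pass as variants, while higher depth gets more real heterozygous sites called. Plot each fly's private SNP count against autosomal depth, then downsample to equal depth and call again. If the report gives totals by sex, equalise the group sizes too, because the larger group will have more private variants.

Third is contamination or mismapping, including X-linked sequence misassigned to autosomes. Contamination tends to give skewed allele balance and mixed mitochondrial calls in particular flies, which you can exclude. Mismapping gives clusters of SNPs with unusual depth, which you can mask.

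The quickest overall test is to recount at matched depth and sample size, using transversions with mapping and base quality of at least 30 and three independent supporting reads. If the gap survives, check PCA, kinship and barcodes. Female fruit flies are often harder to identify, so a few could belong to a similar species.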